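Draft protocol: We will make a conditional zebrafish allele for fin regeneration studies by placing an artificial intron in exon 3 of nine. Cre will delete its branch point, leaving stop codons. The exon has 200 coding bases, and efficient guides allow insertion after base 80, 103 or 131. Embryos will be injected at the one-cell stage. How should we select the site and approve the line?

Comments: Recombination disables only one end of this intron. A working donor left in a transcript can reach past its intended acceptor to a later one, taking out the intervening sequence.

Here a jump to exon 4 would remove the stops plus 120, 97 or 69 coding bases. The first and last losses keep the frame, so a supposedly null fish might regenerate using a shortened but functional protein.

In mice, such skipping can affect some transcripts before Cre and essentially all afterwards. Reports vary between alleles, so in fish it is a possibility to test.

1. Insert after base 103, provided that joining this point to exon 4 creates an early stop.
2. In wild-type, unrecombined and recombined fish, run RT-PCR from exon 2 to exons 4, 5 and 6. Sequence all bands, watching for a 97-base loss.
3. Quantify the junction of exon 3's final portion with exon 4, alongside a distant junction, each relative to wild type. A lower value at exons 3–4 supports skipping, even if the distant one looks normal.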